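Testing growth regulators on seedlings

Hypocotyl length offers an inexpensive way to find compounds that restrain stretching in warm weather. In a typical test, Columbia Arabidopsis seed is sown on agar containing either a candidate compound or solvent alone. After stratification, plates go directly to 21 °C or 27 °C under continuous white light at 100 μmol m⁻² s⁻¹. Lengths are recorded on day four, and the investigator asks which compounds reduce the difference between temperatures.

This design leaves little elongation to inhibit, because the photoreceptor CRY1 masks the response of young seedlings in bright light without long nights. Choose intensity, schedule and day length together. Either dim to about 10 μmol m⁻² s⁻¹, or keep 100 and grow all plates at 21 °C for four days before warming half for four more. Eight-hour days can also permit strong responses in bright light. Confirm your choice on solvent plates first. Do not expect cry1 to be an over-responding control under dim light or after transfer, where limited evidence puts its percent increase below wild type's.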